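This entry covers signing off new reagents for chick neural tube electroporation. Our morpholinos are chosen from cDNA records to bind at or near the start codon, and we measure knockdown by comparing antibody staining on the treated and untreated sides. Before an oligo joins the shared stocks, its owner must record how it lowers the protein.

Most people would first try a GFP reporter, but without introns it misses splicing effects.

1. Locate the target in the genome. Spanning an exon junction can cause intron retention with only about 12 consecutive bases paired, although evidence is limited. Binding inside an internal exon can cause skipping, even at the start codon.
2. Run RT-PCR from the flanking exons on DNase-treated RNA at the working dose, because retention lengthens the product and skipping shortens it.
3. Include control-electroporated tissue and reactions lacking reverse transcriptase, since pre-mRNA and genomic DNA mimic retention.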